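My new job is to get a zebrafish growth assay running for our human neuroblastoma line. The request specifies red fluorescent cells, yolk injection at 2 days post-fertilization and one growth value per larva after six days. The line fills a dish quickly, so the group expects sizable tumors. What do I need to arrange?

I should begin with a small run in both yolk and perivitelline space, at the same temperature, imaged every day from injection to day 6. Filling a dish doesn't tell me whether these cells will multiply, sit still or dwindle in yolk. Nor can I simply borrow someone's curve, since results aren't consistent between labs.

For burden, I'll multiply projected area by mean intensity, calibrate against known cell numbers and normalize to day 0.

Will one value do? Final/initial is fine if there's no peak, and I shouldn't expect one by default. But B16 melanoma in yolk at 31 °C climbs until day 3 and then drops sharply. If mine behaves that way, I'll supply peak/initial and final/peak.

Dexamethasone stops that B16 drop from happening. I can't promise the same for neuroblastoma, but for a late loss I'll start with a dose the fish tolerate and check it against vehicle. If I get growth only in the perivitelline space, I'll build the assay there.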